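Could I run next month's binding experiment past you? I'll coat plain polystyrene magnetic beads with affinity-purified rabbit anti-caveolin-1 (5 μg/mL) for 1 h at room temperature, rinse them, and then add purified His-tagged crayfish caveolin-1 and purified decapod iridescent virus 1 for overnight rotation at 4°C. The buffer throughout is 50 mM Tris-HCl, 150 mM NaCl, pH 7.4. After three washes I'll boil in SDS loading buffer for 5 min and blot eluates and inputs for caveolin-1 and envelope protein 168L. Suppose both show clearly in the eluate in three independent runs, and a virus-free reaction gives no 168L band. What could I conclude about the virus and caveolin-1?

Let's look at what our comparison changes. Leaving out virus removes the source of 168L, so that lane shows the band isn't coming from antibody or recombinant caveolin-1. It would be blank however the virus reached the eluate, so it cannot cancel background binding.

How large could that background be? Plain polystyrene adsorbs proteins, which is how we attach the antibody. A short coat at 5 μg/mL is likely to leave exposed surface, and we have no blocker, carrier protein or detergent. Virions then get all night to attach through many contacts. Tris-saline washes will remove them poorly, while boiling SDS will release their proteins. That could easily supply the entire 168L band in all three runs. Caveolin-1 would appear alongside it through antibody capture or its own adsorption.

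We could therefore conclude only that both are retained on the beads, and we should expect 168L even without caveolin-1. Next month, let's block the coated beads with BSA, keep carrier in the buffer, and compare equal virus inputs with and without caveolin-1, adding nonimmune IgG beads and an unrelated His-tagged protein as controls. Any detergent must spare the envelope. Clear caveolin-dependent enrichment of 168L would then support binding in vitro.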